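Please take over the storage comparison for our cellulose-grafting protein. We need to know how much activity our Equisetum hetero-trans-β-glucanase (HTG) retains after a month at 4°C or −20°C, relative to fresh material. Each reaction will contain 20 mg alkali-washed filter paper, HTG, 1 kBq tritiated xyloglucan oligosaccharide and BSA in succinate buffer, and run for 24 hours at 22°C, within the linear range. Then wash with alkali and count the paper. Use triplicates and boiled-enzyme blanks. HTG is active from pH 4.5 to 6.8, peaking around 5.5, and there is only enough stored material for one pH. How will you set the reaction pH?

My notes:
I get one pH, and the result is a ratio of stored to fresh activity. I therefore need a strong signal and conditions that treat all three samples alike. The peak at 5.5 is the natural candidate, but I should consider whether a reaction that starts there will still be there 24 hours later.

The paper is the likeliest thing to move it, since 20 mg of alkali-washed cellulose could carry residual base into a small volume. Properly rinsed paper should hold very little, though, and succinate has its upper pKa near 5.6, so it buffers well exactly where I need it. Transglycosylation swaps one glycosidic bond for another without producing acid or base, so nothing accumulates to challenge the buffer. Near the top of the activity curve, a small shift would barely change the rate anyway.

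Could the enzyme fade during incubation, making a gentler, suboptimal pH preferable? The assay is stated to be linear over this period, which argues against appreciable inactivation or acceptor depletion, and BSA should limit losses to surfaces. Stored samples that have lost activity will consume even less acceptor. The label also has to last between the fresh and stored measurements, but tritium decays by only about half a percent in a month, well below the likely scatter among triplicates.

Might storage shift the optimum itself? Aggregation, proteolysis and freezing damage mostly reduce the number of working molecules, leaving survivors with the same catalytic residues. Nothing here suggests otherwise, and activity retained under normal working conditions is what we want to know. Moving toward 4.5 or 6.8 would sacrifice counts above the boiled blanks and make small pH errors matter more.

I'll use succinate at pH 5.5, adjusted at 22°C, with the same recipe for the fresh, refrigerated and frozen enzyme and their blanks. I'm confident this will give a fair comparison, and I see no reason to spend material on a pH pilot.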